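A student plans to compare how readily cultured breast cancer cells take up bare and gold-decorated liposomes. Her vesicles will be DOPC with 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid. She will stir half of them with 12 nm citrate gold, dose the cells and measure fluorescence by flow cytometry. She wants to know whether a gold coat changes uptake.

These negative vesicles repel citrate gold, which stays free despite their thiols.

**What would her experiment compare?** Both groups would receive bare liposomes, one with loose gold alongside.

**How can she attach it?** She should make the vesicles positive before mixing, using 25% cationic DOTAP by mass or temporary acidification. Calling the attachment covalent would also require a thiol-free control.

**Which samples should the cells receive?** Charge itself affects uptake, so the lipids must match. She should make one DOTAP batch, decorate half and compare the halves.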